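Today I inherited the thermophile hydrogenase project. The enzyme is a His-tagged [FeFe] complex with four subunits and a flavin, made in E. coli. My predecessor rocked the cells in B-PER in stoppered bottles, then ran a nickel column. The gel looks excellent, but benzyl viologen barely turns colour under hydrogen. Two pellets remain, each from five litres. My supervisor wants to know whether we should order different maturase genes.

I cannot judge maturation until I have opened these cells another way. A detergent protocol can cost a complex like this well over nine tenths of its activity without spoiling the gel.

I will sonicate one pellet in 50 mL of nickel loading buffer supplemented with 1 mM DTT, 2 mM FMN, lysozyme and DNase I. Whether detergent, oxidation or cofactor loss does the harm is unresolved, so I am changing buffer and lysis together. Aeration worries me, but nitrogen-saturated solutions and argon flushing can suffice. I will use 20% amplitude, five seconds on and five off, for 40 minutes overall, with the tip submerged and the sample below 10 °C. Then I will clarify and load immediately.

Both extract and eluate need specific activities, measured at 578 nm under hydrogen against a nitrogen control. Rescue is not guaranteed, as support for this approach is limited. If activity returns, the genes can stay. Otherwise, I will check resin compatibility and try buffers with and without fresh dithionite, then investigate maturation.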